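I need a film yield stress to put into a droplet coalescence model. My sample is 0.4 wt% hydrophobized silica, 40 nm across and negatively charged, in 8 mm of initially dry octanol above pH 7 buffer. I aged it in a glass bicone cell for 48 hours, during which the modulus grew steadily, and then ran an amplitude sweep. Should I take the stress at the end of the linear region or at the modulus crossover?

Use neither until you know what yielded. Octanol takes up water, which can make silica aggregate and fall onto an interface that repels it. Your sweep may have broken a sediment.

Fill glass vials 8 mm deep with dispersions in dry, partly wet and saturated octanol, plus dry octanol over buffer. Record cloudiness and supernatant concentration over 48 hours. Convert the mass concentration lost, Δc, into monolayers with N ≈ ΔcH/(0.6ρd), where H is oil depth, ρ particle density and d diameter. Losing just a tenth of your silica would deposit about 50 layers.

Separately, measure pendant drop tensions at several pH values against blanks, ideally with positive silica as a control. Lower tension, with impurities ruled out, supports adsorption. Unchanged tension plus haze and your unending rise indicates probable sediment, and the sweep must stay out of the model.

If adsorption is supported, repeat the sweep with dried oil before appreciable deposition. Presaturating is no shortcut, since it may start aggregation earlier. That risk is inferred from settling behavior, which your vials will test.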